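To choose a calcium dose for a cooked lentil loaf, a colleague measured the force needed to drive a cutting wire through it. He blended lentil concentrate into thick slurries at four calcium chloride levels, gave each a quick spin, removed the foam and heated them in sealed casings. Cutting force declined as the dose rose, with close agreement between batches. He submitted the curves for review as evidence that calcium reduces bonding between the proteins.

The curves do not yet support that claim. A wire breaks the gel, so its force responds to flaws, just as compression hardness does. Calcium can give the raw slurry enough structure to hold bubbles despite spinning and skimming. Pressure setting would shrink them, but cooking merges them into voids. Close agreement between batches is no reassurance, because this bias repeats.

The second and fourth steps below matter most.

1. Measure the storage modulus G′ and loss modulus G″ of each raw slurry. A ratio G″/G′ below one warns of air retention.
2. Measure G′ of each cooked loaf, since small deformations are generally less sensitive to voids than fracture is. Use a roughened plate, locate the linear range by strain sweep, and compare at 1 rad/s.
3. Compress matching cores twice. Record hardness, and divide the second force area by the first to obtain cohesiveness.
4. Photograph whole cut faces at every dose. The wire already exposes them, and they show far more area than an electron micrograph.
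5. Compare the measurements. Suspect defects if cutting force, hardness and cohesiveness drop while G′ holds and voids grow. A weaker network is plausible if G′ also drops and the faces are solid. Wherever G′ and hardness both rise, reinforcement is supported.
6. If voids vary, degas fresh slurry, remix gently after any centrifuging, and only then fold in the calcium. This control has not been validated, so check that it reduces voids before asking whether cutting force returns.

He should also record pH, which calcium chloride lowers, and use a pH-matched control before attributing anything to calcium itself. Any liquid in the casings should be weighed, because losing a mass fraction s concentrates protein from c to at most c/(1 − s). Finally, photographs give only circumstantial evidence, and coarse aggregates could also make a loaf easier to cut.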